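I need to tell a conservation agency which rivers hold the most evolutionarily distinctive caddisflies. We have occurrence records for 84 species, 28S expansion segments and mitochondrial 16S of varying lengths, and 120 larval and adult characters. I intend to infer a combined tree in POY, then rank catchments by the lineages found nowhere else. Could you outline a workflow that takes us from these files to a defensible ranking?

Most people would hand POY unaligned gene fragments together with the morphology, which allows the alignment to bend toward the morphological tree. Equal costs offer no guarantee against this. A genetically distinct lineage could end up among its lookalikes, and its river would be undervalued.

1. Establish homology from rRNA structure first. Align to templates within groups, then between groups, using Mfold for unclear folds and compensatory substitutions to confirm stems.

2. Above all, lock the regions that are reliable across every species. Read them in as prealigned, with gaps preserved as a fifth state and all changes costing the same.

3. Let POY align only the remaining loops, length-changing stems and slipped pairings, each independently. Combine an unstable stem tip with the loop that caps it.

4. Prevent matches between unrelated helices. Separate alternative structures and insertions in different helices, use one presence-or-absence character per helix, and remove the nucleotides of novel helices that nothing else shares.

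5. Run the joint search with a morphological weight of one.

6. For any other cost scheme, modify only the ambiguous regions. Divide its molecular tree length by the equal-cost molecular length to obtain the morphological weight. Select the lowest (C − S) / C, where C is combined length and S is the sum of separate partition lengths.

7. Calculate Bremer support. Fragment resampling is not equivalent to site resampling, and neither it nor Bremer support reflects alignment doubt.

8. Rank the catchments, then repeat with trees from locked sites only, molecules only, morphology only, an unconstrained combined search and, ideally, another character matrix. Distrust results in which strong molecular clades dissolve as the alignment tracks morphology. Unconstrained trees earn no preference for being shorter.

The slim evidence behind this workflow supports stability without establishing correctness, and morphology can still affect the unlocked regions. Tell the agency which priorities change between trees.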